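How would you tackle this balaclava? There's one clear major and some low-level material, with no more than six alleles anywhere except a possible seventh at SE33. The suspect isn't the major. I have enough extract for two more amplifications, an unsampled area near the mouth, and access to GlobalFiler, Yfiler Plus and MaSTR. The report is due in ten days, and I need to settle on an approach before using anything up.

I'd work the existing data first and plan on spending the extract on GlobalFiler replicates. Check the seventh SE33 peak for pull-up and stutter, including the two-base kind. Decide on contributor number without reference to the suspect's alleles, and if it stays ambiguous, run MaSTR with both three and four, reporting according to your procedure and disclosing any change in conclusion. Condition on the major only if you have a reference and their presence is undisputed.

Report MaSTR's Overall LR, confirming the definition in your version. Despite its "sub-sub-source" label, it averages whole-profile LRs over contributor positions, so it addresses whether he contributed at all. The Simple LR doesn't track position across loci and can falsely support inclusion if four is one too many.

By day three, run one replicate with as much template as your validation allows, usually up to about 1 ng, keeping the major on scale. A repeated seventh peak in a non-artefact position favours four people, though its absence doesn't prove three. Analyse the replicates jointly if validated, and hold the last aliquot for defence testing or a decisive repeat.

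If the minor remains uninformative, sample half of the inside mouth area by day five and extract it separately. It may just give more of the major, but it is your best chance of a different ratio from another wearer's saliva.

Yfiler Plus becomes my first choice if the major is female and the suspect male. A male major would dominate that too.

Keep the last three days for review, and remember that support for the suspect's DNA being present doesn't establish that he wore it.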